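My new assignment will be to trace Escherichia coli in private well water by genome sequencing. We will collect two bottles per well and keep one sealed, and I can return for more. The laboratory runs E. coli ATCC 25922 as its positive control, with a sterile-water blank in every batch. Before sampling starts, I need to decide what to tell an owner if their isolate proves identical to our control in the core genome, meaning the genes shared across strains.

My instinct would be to apologise for a laboratory error and say the well is fine. That assumes that a control's genome cannot turn up in the field. For the Salmonella Typhimurium lineage containing ATCC 14028, the assumption fails: environmental, livestock and patient isolates with no known laboratory link often have core genomes identical to stocks. It has not been established whether E. coli controls do the same. If ours does, I could be reassuring someone whose water is really polluted.

Two situations need no extra origin check. Our control growing in the uninoculated blank is contamination. An isolate genetically distant from all our stocks did not come from them. A handful of differences would not count as distant, though. ATCC 14028 stocks vary by up to about 15 core bases, and I cannot borrow that number as an E. coli cutoff.

For a match with a clean blank, I will work in this order.

1. I will ask every laboratory that handled the water whether it holds ATCC 25922 and used it at the same time. I will ask the owner about animals, sewage and biological waste near the well.
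2. I will have the sealed bottle, if still within its holding time, or a fresh sample cultured by a laboratory that does not hold the strain. This matters most, because resequencing our colony would faithfully reproduce anything we had introduced. I must ask explicitly about their stocks, since this control is so widely used.
3. I will have their isolates sequenced, because finding just any E. coli would not confirm this strain.

If the same strain grows, I will treat it as really present and investigate every route into the well. If it does not, and our control was handled beside the original, I will suspect contamination and audit the batch. Otherwise I will leave the origin unresolved, since well water changes between samples.

Meanwhile, I will report a provisional positive and give the owner our usual advice for E. coli in drinking water.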